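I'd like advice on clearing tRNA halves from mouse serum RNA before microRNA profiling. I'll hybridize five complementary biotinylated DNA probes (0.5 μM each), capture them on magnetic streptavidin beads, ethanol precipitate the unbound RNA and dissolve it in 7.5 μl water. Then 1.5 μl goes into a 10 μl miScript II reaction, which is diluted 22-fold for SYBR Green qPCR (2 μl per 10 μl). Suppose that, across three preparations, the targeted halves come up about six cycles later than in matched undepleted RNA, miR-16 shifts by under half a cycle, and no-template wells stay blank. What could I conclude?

Let's start with what miScript expects: clean RNA with accessible 3′ ends that it can polyadenylate and reverse transcribe. Our sample has been through hybridization salts, beads and ethanol, so could carryover be inhibiting the enzymes? Six cycles would require roughly 64-fold suppression. We have precipitated the RNA, diluted it nearly sevenfold into reverse transcription and diluted it another 110-fold into PCR. More decisively, miR-16 experiences the same chemistry and changes less than about 1.4-fold. General inhibition or bulk RNA loss cannot explain our result.

We also rely on the target being single-stranded. Escaped probe could cover a tRNA half and hinder its detection while sparing miR-16. However, the same biotin removes both free probe and probe-bound target. For masking to replace removal as the main explanation, much of the hybridized material would have to escape the beads and then be almost completely blocked. That is unlikely if bead capacity covers the total probe, which is 2.5 pmol per microlitre of hybridization. Slight escape could still exaggerate the exact figure. If that figure matters, we can spike synthetic target into depleted RNA and check its recovery.

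We can reasonably conclude that the procedure strongly and reproducibly depletes the targeted halves while largely preserving miR-16. The detectable reduction is roughly 60-fold, or 98%, assuming near-doubling per cycle, and the blank wells argue against reagent contamination. That supports proceeding to profiling, although miR-16 alone cannot tell us that every microRNA is equally well recovered.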